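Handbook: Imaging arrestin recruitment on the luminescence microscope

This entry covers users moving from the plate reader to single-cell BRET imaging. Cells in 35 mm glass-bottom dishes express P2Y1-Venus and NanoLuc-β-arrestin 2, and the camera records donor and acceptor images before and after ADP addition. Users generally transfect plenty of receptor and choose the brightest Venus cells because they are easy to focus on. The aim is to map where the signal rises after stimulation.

1. Set expression before choosing cells. In bright cells, spontaneously active P2Y1 may already have captured the arrestin, hiding any ADP response.
2. Prepare dishes with 100 ng arrestin plasmid and 0, 1, 3, 10, 30, 100, 300 or 1,000 ng receptor plasmid, balanced with empty vector. A narrower range may never escape saturation.
3. Image each level after 15 minutes with vehicle, 10 µM ADP or 10 µM MRS2500. This inverse agonist exposes existing recruitment by reversing it.
4. Divide background-corrected acceptor intensity by donor intensity per cell. Subtract donor-only from vehicle to measure basal recruitment, and vehicle from ligand to measure each response.
5. Use the dose with the strongest repeatable ADP increase, even if Venus looks dim. High baselines that respond only to MRS2500 suit inverse agonist work.
6. Confirm that donor brightness is comparable and that the baseline falls with receptor dose, so that changing arrestin levels do not explain the trend.

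These doses are not validated for imaging, so repeat the series for new constructs or cells.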